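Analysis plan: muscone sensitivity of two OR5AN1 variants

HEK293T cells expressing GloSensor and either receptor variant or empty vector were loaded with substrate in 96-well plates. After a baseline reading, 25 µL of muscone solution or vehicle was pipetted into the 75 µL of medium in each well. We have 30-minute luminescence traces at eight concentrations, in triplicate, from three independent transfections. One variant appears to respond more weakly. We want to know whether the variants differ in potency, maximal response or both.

Most analysts would first subtract the vehicle signal, take the peaks and fit concentration-response curves, and that is the right approach here. Weak responses can mislead when medium has been drawn down to help vapor reach the cells, because a thin layer itself lowers the signal and unequal volumes can pass for receptor differences. Here, muscone was added as a solution, and every well went from 75 to 100 µL. No cells sat under a thin layer, so no volume series or correction is needed.

We will proceed as follows.

1. Plot all raw traces and inspect their baselines, since dim wells can inflate fold changes. Exclude wells only for documented faults, such as a missed addition.
2. At each time point, subtract the mean signal of vehicle wells carrying the same construct on the same plate.
3. Take the peak of each corrected trace over the 30 minutes, and average the triplicates within each transfection.
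4. Confirm that empty-vector wells show no concentration-dependent response.
5. Calculate final muscone concentrations as one quarter of those in the added solutions.
6. For each variant and transfection, fit response = top × C^h / (EC50^h + C^h), where C is the final concentration and h is the Hill slope. If a curve does not approach a plateau, report its top and EC50 as poorly determined.
7. Within each transfection, calculate the difference between variants in log EC50 and in log top. Report the mean differences with 95% confidence intervals, treating the transfection as the unit of replication.

A consistently higher EC50 will be read as lower muscone potency at that variant, and a consistently lower top as a smaller maximal response in these cells. Either could reflect surface expression as well as signaling, which these traces alone cannot distinguish.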